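Glance at the flight muscles of an ageing mutant fly, see long nerve branches, and you might pronounce the nerves healthy. You could be quite wrong. The stain shows membrane, and branches can keep extending while their synapses decay. You have to count the terminals that retain synaptic proteins.

You can be fooled by Arabidopsis chromosomes too. A repair mutant carrying a second mutation may look mended during the first meiotic division, then show fragments in the second. The broken pieces were probably held against their sister chromatids until those separated.

In each, the structure is visible even though it can no longer do its job.

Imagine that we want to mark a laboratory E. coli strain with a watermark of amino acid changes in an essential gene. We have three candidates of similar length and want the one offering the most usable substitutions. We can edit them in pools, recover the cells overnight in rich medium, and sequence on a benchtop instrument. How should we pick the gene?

Here again, we could see a thing without knowing that it works. The edited sequence is our nerve branch, and repeated cell division is our second meiotic division, the test that reveals hidden damage. Defective variants can still be around after recovery, probably because the cell has enzyme capacity to spare. Some genes clear them more slowly than others, so an immediate count might select the slowest gene and offer us watermarks that can't be propagated.

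We can't stain these variants for function, but we can wait, as the plant geneticist does. Take an overnight expansion as generation zero. Passage three cultures per gene for about 15 generations, never exceeding an OD600 of 0.5, and sample every five. Plot the fraction of edits below ten reads, extending the run until all three curves level off. Choose the gene at that common endpoint, and strike from your list any survivors whose frequencies are still falling steeply.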